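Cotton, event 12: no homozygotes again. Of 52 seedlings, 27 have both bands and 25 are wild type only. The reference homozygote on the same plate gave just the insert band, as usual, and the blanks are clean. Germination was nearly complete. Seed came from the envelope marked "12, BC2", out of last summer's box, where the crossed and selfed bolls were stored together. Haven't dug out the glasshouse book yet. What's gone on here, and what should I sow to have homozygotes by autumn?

You most likely sowed backcross seed instead of selfed seed. Your 27:25 fits the 1:1 expected from a hemizygote crossed to wild type, as does the label "BC2". Selfing should have given about 13 homozygotes, 26 hemizygotes and 13 wild types.

Check the glasshouse book for that envelope's parentage. If it really was selfed, the next suspect is failed transmission through pollen or ovules, which also gives 1:1. Reciprocal crosses to wild type would test that, and you would probably need another event. Lethal homozygotes fit less well, giving 2:1.

For homozygotes by autumn:

1. Keep six to ten of your 27 hemizygous seedlings and self them, tying or bagging buds before they open and tagging each boll.
2. Look for event 12 seed recorded as selfed, perhaps labelled BC2F2 or BC1F2. If you find some, sow about 30 now, expecting seven or eight homozygotes. This is quickest, though BC1F2 carries more donor background.
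3. Otherwise, sow 40 to 50 seeds from your new selfed bolls and expect a quarter to be homozygous. Allow roughly five to six months from sowing the parents to genotyping their offspring, and another generation for bulk homozygous seed.

More seed from the same envelope is unlikely to help. At harvest, store crossed and selfed bolls separately.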